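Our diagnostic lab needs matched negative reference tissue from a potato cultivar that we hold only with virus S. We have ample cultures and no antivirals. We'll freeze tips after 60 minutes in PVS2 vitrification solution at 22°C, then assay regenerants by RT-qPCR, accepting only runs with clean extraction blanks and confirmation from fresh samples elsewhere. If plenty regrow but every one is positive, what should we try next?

Uniform positives usually suggest assay contamination, but your blanks and independent confirmation would rule that out.

I would look at the plentiful regrowth. You are relying on injury to separate two kinds of neighbouring cell, while protecting the tissue well enough for it to recover easily. Such protection is unlikely to stop neatly at the boundary between them. In a potato tip, infected cells close to the meristem probably survive and carry virus into the new shoot. You might then write off the cultivar as incurable, having tried only conditions that don't cure it.

The next move is to prolong PVS2 treatment drastically, accepting that just 3–5% of frozen tips will regrow. Why this works is unsettled, although osmotic and chemical injury may add to that of freezing. It isn't simply a matter of losing more tips, since a five-minute exposure also depresses regrowth and leaves the plants infected. Don't expect clean plants from an hour and a half, either, or from a long exposure with no freeze.

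Start near 135 minutes, treating that as provisional because successes have been few. Run 120 and 150 alongside it, and judge by organized shoots, as over 40% of tips can stay alive when hardly any will grow. At the time giving a few percent, freeze comfortably more than 180 tips. Assay all regenerants after three months, and harvest reference tissue only from those still negative after a further three in the greenhouse.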